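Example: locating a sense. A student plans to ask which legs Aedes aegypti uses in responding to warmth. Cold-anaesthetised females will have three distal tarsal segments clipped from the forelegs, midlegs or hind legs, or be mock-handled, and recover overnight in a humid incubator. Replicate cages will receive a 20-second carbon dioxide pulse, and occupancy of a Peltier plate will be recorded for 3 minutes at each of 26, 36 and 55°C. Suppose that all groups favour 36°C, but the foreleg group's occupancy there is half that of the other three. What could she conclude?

She could conclude that the foreleg tips contribute to the response to host-like warmth, more than those of the other legs do. Amputation might simply leave a mosquito less able to land or less eager to seek a host, but the midleg and hind-leg groups lost just as many segments and still matched the mock-handled females. General injury therefore does not explain the halving. The foreleg group also still finds the plate and favours 36°C over 26 and 55°C, so these females can fly, settle and distinguish temperatures. That remaining preference means that the clipped segments are not the only source of thermal information, and other sensors, such as those on the antennae, presumably supply the rest.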